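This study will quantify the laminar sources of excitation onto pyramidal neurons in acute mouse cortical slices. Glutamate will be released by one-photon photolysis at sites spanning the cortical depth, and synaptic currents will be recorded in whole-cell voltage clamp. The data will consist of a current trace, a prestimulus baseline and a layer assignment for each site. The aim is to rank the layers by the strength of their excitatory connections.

Rationale. Photolysis also drives parvalbumin (PV) interneurons, whose earlier spikes are thought to prevent presynaptic excitatory firing. Conventional maps consequently read low by a layer-dependent amount, which could alter the ranking. Neither clamping at chloride reversal nor a uniform correction repairs this. GABA-B blockade leaves fast inhibition intact, while GABA-A blockade produces epileptiform activity. The primary outcome will therefore be input during transient PV silencing.

Preparation. PV-Cre mice will receive Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Because expression extends only 0.5–1 mm, inclusion will require coverage of the entire grid. Room-temperature ACSF will contain 2 mM calcium, 2 mM magnesium, 50 µM D-AP5 and 100 µM MNI-glutamate. Cells will be held around −60 mV with cesium gluconate.

Acquisition. Initial settings will be 355 nm, 50 mW and 0.3–0.8 ms, with sites 100 µm apart sampled pseudorandomly every 5 seconds. Each cell will provide a control map and a silenced map. For silencing, a dichroic reflecting yellow and passing UV will deliver full-field 593 nm light from −7 to +60 ms around the flash. Its intensity must eliminate evoked spikes in cell-attached recordings of labeled PV cells.

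Calculation. Site input will equal the summed amplitudes of EPSCs with onsets at 3–25 ms, minus spontaneous rate (per second) × mean amplitude × 0.022 s. Earlier onsets will be excluded as direct responses. We will rank layers from silenced maps and report each layer's silenced-to-control ratio. Any normalization will use presynaptic spike counts obtained under the same lighting.

Quality control. At −5 mV, silencing should reduce IPSCs with 2–10 ms onsets and largely preserve later ones. EPSC rates elevated beyond roughly 10 ms will be flagged as possibly polysynaptic.

Interpretation. Prior evidence is narrow and the mechanism is inferred, so no effect size will be assumed. Estimates will remain lower bounds owing to opsin-negative PV cells, other interneurons and severed axons.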